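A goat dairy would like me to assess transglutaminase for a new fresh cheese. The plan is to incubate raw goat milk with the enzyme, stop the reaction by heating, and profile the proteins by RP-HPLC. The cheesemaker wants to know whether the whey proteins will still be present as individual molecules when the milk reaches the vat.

I know that in pasteurized skim milk given Activa YG, the whey monomer bands grow fainter with dose even though the HPLC whey peaks can gain area. Whether raw goat milk responds similarly remains open, but that is enough reason for me to start with a gel.

I will carry goat milk with and without enzyme through identical incubation and heating, then compare equal loads by non-reducing SDS-PAGE alongside milk protein standards. However healthy the peaks look, I will tell the cheesemaker that the monomers remain only if the treated whey bands are as strong as the control's.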